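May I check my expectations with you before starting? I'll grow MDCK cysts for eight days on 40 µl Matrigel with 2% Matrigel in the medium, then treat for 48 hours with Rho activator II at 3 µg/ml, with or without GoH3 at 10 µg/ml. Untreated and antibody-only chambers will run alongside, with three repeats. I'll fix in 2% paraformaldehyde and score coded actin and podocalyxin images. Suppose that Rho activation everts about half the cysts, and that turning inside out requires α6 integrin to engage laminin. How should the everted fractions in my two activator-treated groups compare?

Let's follow the antibody from the medium to the cyst. It first crosses a thin, highly hydrated gel. Even with hindered diffusion, we would roughly expect hours for that trip, against a 48-hour treatment. At 10 µg/ml we have about 67 nM IgG, ample for the receptors present. It then meets the outward-facing basal surface, where α6 is accessible without crossing tight junctions. GoH3 is an established α6 function blocker that recognises canine cells, so failed delivery or the wrong target is unlikely. Existing laminin contacts may take time to turn over, which could leave some escape.

Now we follow the cysts into the count. A cyst blocked from everting may still have a disrupted lumen, so we should score that separately. Paraformaldehyde can soften Matrigel and release cysts during washing, but loss would have to be large and selective to create or erase this difference. Comparing cyst numbers before and after staining, including the antibody-only chambers, would reveal that.

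Given your premise, we should see about half everted with activator alone and substantially fewer with activator plus GoH3, approaching the antibody-only baseline if blockade is complete. The protected cysts should keep podocalyxin off their outer surface, although they need not look entirely normal.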